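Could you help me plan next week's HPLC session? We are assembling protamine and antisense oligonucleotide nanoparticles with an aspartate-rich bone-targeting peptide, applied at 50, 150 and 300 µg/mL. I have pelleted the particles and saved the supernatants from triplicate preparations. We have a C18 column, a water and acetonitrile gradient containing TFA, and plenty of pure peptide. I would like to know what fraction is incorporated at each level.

Normally you would read those supernatants against pure peptide, but without protamine an acidic peptide can be partly retained and spill into the next run. Your calibration slope drops, incorporation looks too low, and weak samples gain signal from strong ones before them. Pushing the gradient higher may achieve nothing.

I would make independent duplicate standards at four or more concentrations. To 190 µL of each, and of every saved supernatant, add 10 µL of protamine at 1.5 mg/mL, supplying 75 µg/mL. Proceed only if the vials are clear and the two compounds give separate peaks.

Experience with this is confined to a single peptide and setup, so begin with checks. Inject the most concentrated standard with and without the addition, placing a blank of protamine alone behind each. The addition should leave that blank virtually free of peptide. Areas should also be stable up to your greatest total protamine. Raise the spike if either test fails, and confirm recovery from a fortified supernatant.

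Finally, bracket the samples with standards and report 100 × (1 − unbound/applied), using concentrations before spiking.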